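Does removing one activity make a molecule inert? Nematodes cannot metabolise L-glucose, so it seems an ideal osmotic control for ordinary glucose. Yet it can trigger the same response, possibly through shared chemical reactivity, and subtracting it shrinks a real effect. Any disabled analogue may still push a measurement in the treatment's direction.

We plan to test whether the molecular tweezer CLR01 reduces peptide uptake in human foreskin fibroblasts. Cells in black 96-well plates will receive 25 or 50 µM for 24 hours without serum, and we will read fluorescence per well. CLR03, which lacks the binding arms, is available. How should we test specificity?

Here too, the comparator has lost just one known function.

| Role | Worms | Fibroblasts |
|---|---|---|
| Control | L-glucose | CLR03 |
| Missing property | Metabolism | Binding |
| Unwanted action | Mimics the response | Harms cells, lowering signal |
| False verdict | Merely osmotic | Weak or nonspecific |

Unlike the sugar problem, this one can be avoided by a known dose limit. Under these conditions, CLR03 reduces MTT viability above 16.7 µM, whereas CLR01 does not up to 50 µM.

Titrate each compound, counting nuclei too, and set separate ceilings at 90% of vehicle viability. Add matched pairs below both ceilings, such as 5 and 15 µM, and confirm that CLR03 wells resemble vehicle. Judge 25 and 50 µM CLR01 against vehicle, with viability measured alongside.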